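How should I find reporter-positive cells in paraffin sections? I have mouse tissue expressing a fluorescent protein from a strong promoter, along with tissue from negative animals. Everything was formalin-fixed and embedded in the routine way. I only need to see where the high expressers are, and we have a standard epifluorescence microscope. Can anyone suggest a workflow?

**Best answer:** Look at a dewaxed, unstained section before you attempt antigen retrieval. Abundant protein can leave visible fluorescence despite processing losses, as TagGFP2 and mScarlet can in lung. Jumping to antibodies spends two days on a possible one-hour job, and retrieval heat may wipe out that signal.

1. Take positive and negative slides, saving their neighbors.
2. Barely melt the wax at around 60°C.
3. Use two xylene changes, then 95% ethanol, 75% ethanol and distilled water, all for about 3 minutes each.
4. Coverslip in aqueous DAPI antifade, find the anatomy, and image the reporter promptly.
5. Expose just short of saturation, and reuse those settings for the negative.

Real signal traces cells and clearly beats the control. Things that light up in both green and red are usually autofluorescent.

This works for some labs and reporters and fails for others, however strong the promoter. Validate yours against an immunostained neighbor from a known positive. Use antibodies too for dim cells or an unclear or blank result, since darkness doesn't rule out expression.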